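A yeast geneticist would naturally assume that a kinase which has lost its grip on phosphate can no longer dock on a phosphorylated partner. Yet Cdc5 with both gripping residues mutated still reaches its chromosome sites in substantial amounts, possibly because the remaining binding cleft and the partner's multiple docking sites compensate.

A parasitologist might likewise assume that diluting radioactive amino acids stops trypanosomes from labelling their proteins. In some lines labelling carries on, possibly from an internal reserve. The new label hides the departure of the old, and protein transport seems slow.

Both have counted a weakened process as a finished one.

Exercise

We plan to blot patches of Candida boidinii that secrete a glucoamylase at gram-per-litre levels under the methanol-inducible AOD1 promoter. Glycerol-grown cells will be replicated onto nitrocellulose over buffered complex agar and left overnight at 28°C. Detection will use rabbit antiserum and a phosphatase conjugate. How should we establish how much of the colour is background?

Solution

Background must be measured where there is no product, and the handiest candidate, a plate without inducer, only lowers production. A small share of a large output may still fill a sensitive detector. The uninduced promoter corresponds to the mutant kinase or the diluted label, and the membrane collects whatever it lets through. We would overestimate background and dismiss real secretion.

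The analogy cannot give the size of the error, but Pichia offers a guide, on limited evidence. On such blots a strong AOX1 secretor can be equally dark at 0 and 1% methanol, probably because leaving glycerol loosens repression and the stain saturates. Only weak secretion is known to give a visible gradient, around 0.05–0.2%.

Suspect the same in Candida, and define background with an empty-vector strain. Patch it beside the producer across 0–1%, keeping the methanol-free plates away from vapour. Wash off the cells, whose own phosphatases make colour, and develop all membranes equally. The empty-vector patches should stay pale. If they darken too, investigate leftover phosphatase or nonspecific antibody binding.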